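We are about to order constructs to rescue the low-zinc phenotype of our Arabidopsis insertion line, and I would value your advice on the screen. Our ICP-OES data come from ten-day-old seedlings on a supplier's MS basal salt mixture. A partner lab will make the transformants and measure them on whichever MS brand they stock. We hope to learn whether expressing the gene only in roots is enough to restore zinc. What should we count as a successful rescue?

Count a line as rescued only when it regains zinc on a medium where the untransformed mutant remains low. Your two brands may differ in that respect. Commercial MS can include citrate (50 µM in one case) beyond the standard ingredients, and this can reduce iron and bring out zinc differences between genotypes. If your phenotype needs citrate and your partner's brand lacks it, even a useless construct could give wild-type zinc.

1. Before ordering, mix standard MS from its component salts, and supplement portions with 0, 50 or 100 µM citrate, each at pH 5.7.
2. Raise mutant and wild type on these and on both brands, and ask the suppliers about chelators.
3. Analyse at least three pools of around 200 seedlings per group on day 10.
4. Work out mutant-to-wild-type zinc ratios and test the interaction between genotype and citrate. This effect has little evidence behind it, so your line needs its own check.
5. Have both labs screen on one defined recipe that shows the deficit, always including mutant and wild type.

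If that recipe requires citrate, report rescue of a conditional phenotype and give the concentration.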